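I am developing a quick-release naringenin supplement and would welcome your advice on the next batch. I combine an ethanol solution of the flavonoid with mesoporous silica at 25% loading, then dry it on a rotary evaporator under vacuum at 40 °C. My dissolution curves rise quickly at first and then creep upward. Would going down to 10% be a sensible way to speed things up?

Such curves can arise when adsorbed material dissolves quickly and leftover crystals follow slowly. Cool evaporation probably encourages those crystals by saturating the solution early, so raise the temperature before sacrificing loading. After confirming that your naringenin tolerates the heat, boil off the ethanol at atmospheric pressure, about 78 °C, with the apparatus vented. Vacuum lowers that temperature, so wait until no liquid remains before drying below 10 mbar for 30 minutes. This advice is borrowed from fenofibrate, so test hot and cool 25% batches side by side in non-sink dissolution.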